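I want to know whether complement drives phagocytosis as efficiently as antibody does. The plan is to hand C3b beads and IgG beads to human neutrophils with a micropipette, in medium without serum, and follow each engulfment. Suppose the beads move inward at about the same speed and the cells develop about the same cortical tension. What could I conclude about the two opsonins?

I could conclude only that engulfment proceeds alike once it starts. Neutrophils can show that likeness and still, in suspension, internalize a smaller share of bound C3b beads. Forced contact might explain the contrast, though so might dose, other conditions or the different readouts.

Efficiency needs its own measurement. I will match opsonin densities on beads bearing a fluorescent oligonucleotide, shake them with cells, chill and split each sample. One half gets complementary quencher to darken outside beads, and the other gets buffer. After flow cytometry, I will rank the coatings within each donor by quenched over unquenched mean cell fluorescence, both background-subtracted.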